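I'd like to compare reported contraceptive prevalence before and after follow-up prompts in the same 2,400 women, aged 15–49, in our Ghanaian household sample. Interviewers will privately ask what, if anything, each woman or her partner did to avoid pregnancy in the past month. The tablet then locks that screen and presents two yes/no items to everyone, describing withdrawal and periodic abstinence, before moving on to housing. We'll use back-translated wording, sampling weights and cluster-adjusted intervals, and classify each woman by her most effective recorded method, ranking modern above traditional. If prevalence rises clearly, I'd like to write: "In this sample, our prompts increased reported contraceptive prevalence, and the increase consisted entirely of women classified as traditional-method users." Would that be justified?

I have two measurements on the same women, minutes apart, with the same weights. Sample composition and actual contraceptive behavior can't explain a difference between them. The first screen locks, so interviewers can't revise the baseline after hearing the prompted answers, and everyone gets both items, so there is no selective probing.

The measurements do differ in that the second gives each woman another chance to answer. Simply asking again might recover some reports, and without a comparison arm I can't separate repetition from the descriptions themselves. But the sentence credits the prompts as delivered, which includes asking again, so it needs no such separation.

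Could women say yes out of politeness, mistake postpartum abstinence for periodic abstinence, or think beyond the past month? They could, even with back-translation. That would matter for a claim about true use or improved accuracy. The claim is about reported prevalence, and those answers are still reports.

Next I need to check "entirely." A woman who first reported a modern method stays modern even if she adds withdrawal. One who first reported a traditional method remains a user. One who reported nothing can enter only through withdrawal or periodic abstinence, both traditional. With the initial answers retained, modern prevalence can't move, and every added user is classified as traditional.

So the second clause is guaranteed by the design. It couldn't show that modern methods are fully reported without prompting, since they get no prompts, but the sentence doesn't say that. Prevalence also can't fall, which makes the size of the rise the informative result, and the weighted, cluster-adjusted paired difference describes that. Whether any woman changes status remains an empirical question.

The wording stays within this sample, reported use and assigned categories. If the rise is clear, the sentence is justified as written, and the study can go ahead as planned.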